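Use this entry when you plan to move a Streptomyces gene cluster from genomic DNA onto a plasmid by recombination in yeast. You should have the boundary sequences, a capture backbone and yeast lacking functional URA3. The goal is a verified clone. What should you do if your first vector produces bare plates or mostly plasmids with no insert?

Combine long arms with counter-selection. This gives mostly correct clones for Streptomyces clusters that resist either 50 bp hooks or long arms alone.

1. Amplify roughly 1 kb per boundary. Both arms must match one restriction fragment, in genomic order and orientation, so that they capture a single piece.
2. Place the arms on opposite sides of the entire ADH1 promoter–URA3 cassette. They cannot go inside, where the limit is about 130 bp.
3. Exclude any other URA3 from the backbone, or correct clones will die too.
4. Cut at a unique site, such as PmeI, in a short linker between promoter and gene. Rejoining then restores URA3 expression, while capture removes the cassette.
5. Transform spheroplasts. Working amounts are 0.1–0.2 µg of vector and 2–4 µg of digested genomic DNA.
6. Select for the backbone marker with 1 mg/ml 5-FOA to kill cells carrying rejoined vector.
7. Because some background persists, run PCR on each end and the middle, and freeze the triple positives.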